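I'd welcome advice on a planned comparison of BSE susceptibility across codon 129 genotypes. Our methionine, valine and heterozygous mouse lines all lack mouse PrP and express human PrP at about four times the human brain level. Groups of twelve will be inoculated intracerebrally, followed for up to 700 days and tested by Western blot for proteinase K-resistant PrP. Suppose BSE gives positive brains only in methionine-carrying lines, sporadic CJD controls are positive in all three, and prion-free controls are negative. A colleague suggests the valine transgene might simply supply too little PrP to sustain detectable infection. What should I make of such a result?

I first ask whether the lines differ in PrP supply as well as at codon 129. Expression does affect how quickly prions accumulate, so the suggestion is reasonable in principle. But all three lines express about four times the human brain level, and none has mouse PrP to interfere. The heterozygotes presumably have only about half their PrP in the methionine form and still become positive. For supply to explain the result, the valine line would need a large deficit that the expression measurements missed. Its positive sporadic CJD controls make that less likely still, because they show that its PrP is available in the brain and supports detectable propagation. Sporadic CJD faces a lower barrier than BSE, so that control alone wouldn't exclude a modest dosage effect, but together with matched expression it leaves little room for one.

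Next I ask whether the blot's sensitivity really cancels across groups. Detecting sporadic CJD in valine mice doesn't guarantee detecting whatever BSE produces in them, which might accumulate slowly or be more sensitive to proteinase K. Following overexpressing mice for up to 700 days gives ample opportunity for accumulation, so the contrast would be meaningful. Still, a negative blot cannot exclude infection, and zero positives out of twelve is compatible with a true positive rate of up to roughly 22%. This limits how absolute the claim can be without undermining the genotype difference.

I would read the result as evidence that codon 129 governs the response to BSE in these mice: methionine permits propagation of protease-resistant PrP, while valine alone presents a substantial, strain-dependent barrier. Too little PrP is not a credible explanation. I would report the valine mice as having no detectable proteinase K-resistant PrP within 700 days, alongside their clinical and histological findings, without claiming that they, or valine-homozygous people, are completely resistant.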